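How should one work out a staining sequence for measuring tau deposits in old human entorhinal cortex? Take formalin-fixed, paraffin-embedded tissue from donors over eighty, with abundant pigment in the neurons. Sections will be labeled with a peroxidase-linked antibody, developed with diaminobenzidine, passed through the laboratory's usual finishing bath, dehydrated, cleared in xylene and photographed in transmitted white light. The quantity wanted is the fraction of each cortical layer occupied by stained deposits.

Each dark pixel arises because peroxidase has turned diaminobenzidine into an insoluble polymer at the site of the antigen. The polymer absorbs light, giving an optical density of log10(I₀/I), where I₀ is the blank-field intensity and I is the transmitted intensity. The stained fraction is the area above a fixed density threshold divided by the layer's area.

It follows that a finishing bath, commonly copper sulfate to deepen the color, need only preserve that polymer.

Copper after labeling does suppress immunofluorescence in thick archival human blocks prepared for solvent clearing. For those, one applies it beforehand and checks the order on spare tissue, as results vary among labs. The loss might come from copper quenching the dye, or from acidic buffer stripping antibodies or damaging the fluorescent label.

Neither route affects this measurement. There is no fluorophore, and once the polymer has formed, it stays whether or not the antibody does. So label, develop, apply the usual finishing bath, dehydrate and mount, then measure the stained fraction with one threshold throughout.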